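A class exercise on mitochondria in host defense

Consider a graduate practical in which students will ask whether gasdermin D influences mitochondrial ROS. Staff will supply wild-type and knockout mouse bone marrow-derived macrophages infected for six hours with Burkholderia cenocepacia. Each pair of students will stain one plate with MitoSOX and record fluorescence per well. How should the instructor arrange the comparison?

The natural first design compares the two infected genotypes in ordinary medium. Their signals are similar, inviting a verdict of no effect, although wild type undergoes more lysis. Suppressing that lysis with glycine leaves wild type brighter than the knockout.

Each plate should therefore carry infected and uninfected cells of both genotypes, with and without 5 mM glycine. Staff add it one hour before infection and maintain it thereafter. Students measure lactate dehydrogenase release to verify comparable lysis under glycine, then plot MitoSOX for both media and write a separate conclusion for each.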